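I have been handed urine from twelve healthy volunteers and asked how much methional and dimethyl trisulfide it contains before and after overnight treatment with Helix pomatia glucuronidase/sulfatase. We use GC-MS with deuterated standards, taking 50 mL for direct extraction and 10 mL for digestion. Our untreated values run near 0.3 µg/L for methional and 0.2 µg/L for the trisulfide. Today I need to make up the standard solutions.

Neither molecule has an obvious conjugation site, but I should still expect treatment to raise both tenfold or more. Spiking at untreated concentrations would put my digests above the curve. I'll make them a separate mixture, using untreated concentration × volume × release factor. Factors of about 11 for methional and 16 for the trisulfide give 33 ng and 32 ng per 10 mL, added after incubation. Those factors rest on little evidence, so I'll pilot several urines against analyte-to-standard ratios of 1:5 to 5:1 and adjust toward 1:1.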